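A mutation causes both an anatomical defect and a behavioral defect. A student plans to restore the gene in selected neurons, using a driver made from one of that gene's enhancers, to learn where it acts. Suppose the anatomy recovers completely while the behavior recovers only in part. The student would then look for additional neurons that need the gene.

**1. What does that next step assume?**

It assumes the driver is inert. Yet a driver made from a gene's own enhancer can disturb one phenotype and hide its rescue. In Drosophila, constructs carrying the Lgr3 fragment R18A01 impair glue spreading by themselves while leaving puparium shape normal. How widely other genes share this problem is unknown, so the student has to check.

**2. Which comparison provides that check?**

The student should breed animals with the gene intact, the driver present and no effector, and compare them with siblings lacking the driver. Anatomy and behavior must be scored separately, since normal anatomy cannot vouch for behavior. A defect found only in carriers shows interference.

**3. What should follow each outcome?**

If carriers behave normally, the student should examine cell coverage, dose and timing as usual. If they show the defect, moving the construct elsewhere is no dependable cure. The student should remove it entirely and, before seeking more neurons, repeat the rescue with an unrelated driver that covers the candidate cells and is harmless alone.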